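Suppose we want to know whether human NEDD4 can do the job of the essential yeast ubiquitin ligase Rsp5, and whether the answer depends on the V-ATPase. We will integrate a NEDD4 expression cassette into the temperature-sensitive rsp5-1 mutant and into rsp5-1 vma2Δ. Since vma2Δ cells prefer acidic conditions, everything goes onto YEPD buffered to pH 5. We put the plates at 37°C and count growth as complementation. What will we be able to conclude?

Very little, because rsp5-1 grows there without NEDD4. My own hunch is that the medium helps cells tolerate the defect. The double mutant grows very poorly, so even a useless cassette would appear to give V-ATPase-dependent rescue.

Spot ten-fold dilutions of wild type and rsp5-1 on buffered and unbuffered YEPD, at 25°C and 37°C, for three days or more. We will score complementation only where the matching empty-cassette strain struggles, use unbuffered plates for rsp5-1 if it fails there, and keep both single mutants beside the doubles at pH 5.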